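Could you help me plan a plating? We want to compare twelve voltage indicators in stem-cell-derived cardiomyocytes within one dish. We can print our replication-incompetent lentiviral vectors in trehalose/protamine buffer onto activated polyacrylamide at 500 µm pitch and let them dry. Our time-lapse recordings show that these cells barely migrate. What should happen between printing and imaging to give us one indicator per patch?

Plan to disturb the liquid as little as possible. Washing off spare vector or unattached cells sounds cleaner, but it may carry vector between spots, whereas the undisturbed deposit seems mostly to transduce whatever settles on it.

Your cells need no confinement, so coat the entire gel with fibronectin and print only the vector. Include duplicates and blank positions. Hold the dishes on ice and use them that day, without freezing.

Gently add the cells in complete medium straight onto the unrinsed print. Leave them still at room temperature for an hour, rather than the 30 minutes used for HEK293 cells. Then top up without removing anything, move smoothly to 37 °C and 5% CO₂, and first exchange the medium at 48 hours. Perfusion during later imaging is fine.

The warning about rinses comes from a single laboratory working with HEK293 cells, and the size of the effect is unknown. Include a rinsed dish from your first print run, and compare fluorescent cells divided by total cells at the blank positions. Stay with unrinsed seeding unless rinsing does better.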